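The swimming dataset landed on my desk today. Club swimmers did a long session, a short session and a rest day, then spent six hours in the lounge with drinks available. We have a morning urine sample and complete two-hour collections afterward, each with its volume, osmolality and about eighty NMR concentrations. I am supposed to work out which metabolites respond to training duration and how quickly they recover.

Before dividing anything by osmolality, I must confirm that each metabolite is still measurable in the palest urine and that its raw concentration moves with osmolality. The swimmers probably drank most after the long session. If their osmolality dropped to a quarter of its morning value, a signal that never changed would come out four times higher and then "recover" as the water cleared. That is exactly the pattern I am hoping for, so I could easily believe it.

I will sort by osmolality and go through the assignments and fits from the bottom up. Then I need counts below the quantification limit for every session and interval, since clean morning spectra guarantee nothing later. Compounds that fail broadly get dropped or kept only for comparisons they can support. I should be prepared to lose a sizable part of the panel. Isolated low values keep their measured numbers and a flag. Nondetects enter as censored, because a stand-in constant would be inflated just like noise.

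Next come log-log plots of raw concentration against osmolality. If the slope is about one, I can divide. If concentration barely varies and the slope is about zero, I cannot. A real training response could offset dilution, though, so I will also look inside each session and interval. No threshold has been validated, which leaves me weighing slope uncertainty and assay repeatability.

Anything indifferent to dilution leaves the normalized table with its reason recorded, and I can examine it raw if it matters. Everything else goes from µmol/L to approximately µmol/mOsm by dividing by mOsm/kg, and I model the logarithms.

Any curve resembling inverse osmolality gets a second inspection. Since I have volumes, I will also compute concentration times volume and compare the same intervals across sessions. If a difference disappears as an excreted amount, I will report that alongside it.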